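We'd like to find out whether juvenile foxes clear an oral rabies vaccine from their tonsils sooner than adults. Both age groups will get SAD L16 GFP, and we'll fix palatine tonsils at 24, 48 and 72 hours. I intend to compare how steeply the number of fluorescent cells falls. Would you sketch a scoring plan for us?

Add a nucleoprotein (N) stain before you compare slopes. Fixed fox tonsil can contain N-positive cells with no GFP showing, and your two later collections fall where N appears to take over. How big that effect is remains uncertain, as it has only been judged from images. Losing green sooner therefore needn't mean losing infected cells sooner.

First, image both ages, every time point and uninfected controls without changing the settings, and set background limits from the controls.

Next, mark cells by N and only afterwards log whether each has GFP. Keep both readouts, since N has no demonstrated advantage in accuracy.

Then plot each animal's densities and its proportion of N-positive cells without GFP against time, split by age.

If that proportion remains very low in both groups, your original comparison is fine. If it is high or rises in either, identify the cells with epithelial and phagocyte markers. Intact epithelial cells with inclusions have been infected, whether or not the virus is still replicating. Put those in your clearance curves, and present debris and phagocytes separately.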